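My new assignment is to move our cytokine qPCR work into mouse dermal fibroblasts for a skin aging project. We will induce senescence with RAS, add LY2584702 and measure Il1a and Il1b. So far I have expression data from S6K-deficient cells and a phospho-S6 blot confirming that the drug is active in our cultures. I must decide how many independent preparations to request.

I have no measurement of what this drug does to these mouse transcripts, and the genetic data could badly inflate my expectations. In RAS-senescent human fibroblasts, either kinase's knockdown reduces cytokines with little loss of phospho-S6, whereas the drug suppresses phospho-S6 with little loss of IL1A or IL1B. That is only one compound in one model, so mouse cells need their own pilot.

Until then, I will pencil in a 20% decrease as a guess, with no detectable change also possible. This gives δ = −log2(1 − 0.20), about 0.32 cycles.

Each pilot preparation will be induced and divided between vehicle and drug. The standard deviation s of those ΔCt differences sets my request at about 9.5(s/δ)² + 3 pairs, for 80% power at two-sided α = 0.025 per transcript. An s of 0.6 would mean roughly 36, in which case I might settle for excluding a large effect with a confidence interval.

I also want S6K1/2 knockdown and Torin1 as positive controls, plus confirmation that the drug leaves phospho-4EBP1 and arrest intact.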